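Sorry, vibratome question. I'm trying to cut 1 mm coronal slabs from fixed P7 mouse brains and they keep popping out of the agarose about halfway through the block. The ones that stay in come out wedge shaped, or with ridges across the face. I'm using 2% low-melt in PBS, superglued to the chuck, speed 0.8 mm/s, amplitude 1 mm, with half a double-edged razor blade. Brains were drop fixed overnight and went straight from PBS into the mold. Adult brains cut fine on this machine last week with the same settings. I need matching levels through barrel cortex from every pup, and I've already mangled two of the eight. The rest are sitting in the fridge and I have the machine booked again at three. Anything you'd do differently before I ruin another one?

Most likely the agarose isn't gripping the wet brains, and the blade is pushing them out. P7 tissue is much softer than adult, so it also flexes at that speed, giving wedges and ridges. For three o'clock:

- Blot each brain until it loses its shine, swirl it in molten agarose at about 37 to 40 °C, then embed in fresh 4% low-melt. Set it on ice for 20 minutes.
- Keep the block short and wide, with 3 to 4 mm of agarose around the brain. Dry its base before gluing.
- Slow to 0.1 to 0.2 mm/s, keep the 1 mm amplitude, and cut in ice-cold PBS with a new, tightly clamped blade.

Try this on a mangled brain first. If it still pops out, peel off any loose meninges, trim the cerebellum flat and glue the brain directly to the chuck, with agarose behind it. If the whole block rocks, reglue it. If ridges persist, check the blade holder for play.

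If the tissue still squashes, stop and give all six another 24 hours in 4% PFA at 4 °C, provided your staining tolerates it.

For matching levels, orient every brain identically and trim in 100 to 200 µm steps to one landmark, such as the anterior commissure crossing the midline, before starting your 1 mm slabs.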